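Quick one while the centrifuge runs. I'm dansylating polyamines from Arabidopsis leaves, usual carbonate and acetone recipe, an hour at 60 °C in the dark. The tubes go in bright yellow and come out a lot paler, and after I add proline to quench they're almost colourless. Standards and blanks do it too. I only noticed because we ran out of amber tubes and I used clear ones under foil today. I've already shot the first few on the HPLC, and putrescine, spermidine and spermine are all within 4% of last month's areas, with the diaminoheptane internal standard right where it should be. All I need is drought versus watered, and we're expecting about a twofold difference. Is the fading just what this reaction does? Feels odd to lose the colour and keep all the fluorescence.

Yes, the fading is just what this reaction does, and your samples are fine.

The bright yellow is unreacted dansyl chloride, which you add in large excess. During the hour in warm carbonate, much of it hydrolyses to the nearly colourless sulfonate, and proline then consumes what's left. That's why your blanks fade too, and you simply couldn't see it through the amber tubes.

You keep the fluorescence because the dansyl fluorophore survives all of this. The dansylated polyamines absorb mainly in the near UV, around 340 nm, so at these concentrations they give almost no visible colour while still fluorescing strongly. The yellow tells you about leftover reagent and says little about how much product you have.

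With all three polyamines within 4% of last month and the diaminoheptane where it should be, the derivatization is working as usual, and a twofold drought effect will be easy to resolve analytically. Clear tubes under foil are a perfectly good substitute for amber. Keep the finished vials covered while they wait, since the derivatives are light sensitive, and run the rest as planned.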